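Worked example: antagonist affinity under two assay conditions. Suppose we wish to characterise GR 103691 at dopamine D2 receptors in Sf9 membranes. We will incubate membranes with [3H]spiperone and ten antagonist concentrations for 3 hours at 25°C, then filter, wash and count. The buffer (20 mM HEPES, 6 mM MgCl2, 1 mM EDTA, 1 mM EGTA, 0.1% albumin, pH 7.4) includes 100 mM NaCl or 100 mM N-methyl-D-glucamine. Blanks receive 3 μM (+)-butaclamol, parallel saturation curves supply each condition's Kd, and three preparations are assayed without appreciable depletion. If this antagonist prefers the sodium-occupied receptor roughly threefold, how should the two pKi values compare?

Let's start with what we calculate. Each competition curve gives an IC50, which we divide by (1 + [radioligand]/Kd) to get Ki. Sodium might change spiperone's own affinity, but we measure Kd in each buffer, so that effect is accounted for.

Next we should ask whether N-methyl-D-glucamine is a fair baseline. If it altered antagonist binding, we could credit sodium with an effect of its substitute. At pH 7.4 it is almost entirely a monovalent cation, so as the chloride salt it closely matches the ionic strength of NaCl. It is also too bulky to replace sodium in the receptor's buried pocket. Could it compete weakly at the ligand site? To erase or mimic our shift, it would have to change affinity about threefold, and simple competition of that size would also raise spiperone's apparent Kd. Nothing here suggests such an effect, so it is a reasonable substitute.

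That leaves the arithmetic. Taking 100 mM sodium to occupy most receptors, a threefold preference lowers Ki about threefold, and log10(3) is 0.48. We should therefore find the pKi roughly 0.5 units higher in NaCl than in N-methyl-D-glucamine.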